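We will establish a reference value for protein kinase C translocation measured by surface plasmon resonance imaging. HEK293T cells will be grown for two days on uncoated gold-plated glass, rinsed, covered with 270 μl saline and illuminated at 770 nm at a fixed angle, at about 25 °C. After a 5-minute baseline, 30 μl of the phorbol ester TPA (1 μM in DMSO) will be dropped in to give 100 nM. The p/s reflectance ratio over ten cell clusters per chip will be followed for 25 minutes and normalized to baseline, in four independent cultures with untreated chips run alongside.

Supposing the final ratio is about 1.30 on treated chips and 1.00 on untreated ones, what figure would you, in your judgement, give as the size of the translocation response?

Let's follow what touches the cells. The gold, rinse, saline and temperature are shared with untreated chips, whose flat trace argues against drift. Only treated chips receive the drop, and 30 μl of DMSO in 300 μl gives us 10% DMSO.

That raises the refractive index by roughly 0.014, enough to move the resonance by around a degree, and far more than we would expect from protein redistribution. DMSO crosses membranes, so the cells won't shield the gold. It also adds about 1.4 osmoles per litre, changing cell volume and attachment. These effects could account for the entire rise, and taking p/s won't cancel them because the resonance shift affects p-polarised light specifically.

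TPA itself also changes spreading and adhesion, so even a solvent-free signal would include more than kinase movement.

We therefore can't give a translocation figure from these data, and 30% would only describe TPA plus solvent. We should dilute a concentrated stock into saline to give at most 0.1% final DMSO, match that in the baseline bath, and subtract an identical vehicle addition. An inactive phorbol analogue and imaging of tagged PKC would then show whether the remaining response tracks translocation.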